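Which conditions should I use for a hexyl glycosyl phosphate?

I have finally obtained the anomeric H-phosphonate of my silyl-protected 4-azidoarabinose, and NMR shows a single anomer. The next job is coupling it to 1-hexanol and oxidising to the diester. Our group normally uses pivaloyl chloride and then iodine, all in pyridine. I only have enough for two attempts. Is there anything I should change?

Swap pyridine for 2,6-lutidine, including in the iodine solution. Pyridine can push the activated phosphorus group off your anomeric carbon, giving substantial N-glycosyl pyridinium salt. Bulkier lutidine attacks much less easily.

Combine the dried salt with hexanol (4–5 equivalents) in dry lutidine, then add pivaloyl chloride (4.5 equivalents). Watch by ³¹P NMR, expecting about a day at room temperature. As soon as coupling ends, treat with iodine (1.5 equivalents) in 50:1 lutidine/water for an hour at 0 °C. Roughly 40% yield is realistic, though how much the swap gains is unmeasured.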